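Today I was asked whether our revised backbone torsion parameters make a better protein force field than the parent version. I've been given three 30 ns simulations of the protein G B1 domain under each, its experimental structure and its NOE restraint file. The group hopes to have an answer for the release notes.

Ordinarily I'd t-test three scores against three, but that treats each run as a complete ensemble and one protein as typical. Instead I'll pool frames across replicates, take R = [mean(distance^−p)]^(−1/p), trying p = 3 and 6, and average max(0, R − bound) over the restraint list. Big violations sharing a residue get an assignment check.

Before writing "better," I need dozens of proteins and a mixed-effects fit, with protein random and parameter set fixed. I'll test hydrogen bonds, J-couplings and compactness too, since improving one can worsen another.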